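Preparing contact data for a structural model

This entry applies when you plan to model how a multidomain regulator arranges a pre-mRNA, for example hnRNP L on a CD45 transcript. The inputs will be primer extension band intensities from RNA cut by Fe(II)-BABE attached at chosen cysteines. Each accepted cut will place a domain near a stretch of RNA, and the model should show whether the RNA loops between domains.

A cut counts only as far as it rises above its control, so reaction conditions can determine which contacts reach your model. Using purified components alone leaves a workable condition untested. PTB cuts FAS pre-mRNA specifically in dilute nuclear extract, reportedly with better contrast. That advantage is thinly documented and isn't established for other pairs, so test yours before modeling.

1. Verify the activity of every cysteine variant, because an impaired protein could give misleading positions.
2. Refold the transcript so that all samples start alike. Heat briefly to 95°C, add 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂, and snap cool.
3. Prepare parallel 33 µL reactions with and without a supplement of 9% (v/v) HeLa nuclear extract, 1 mM ATP and 20 mM creatine phosphate. This is the key comparison. Hold RNA at 0.1 µM and conjugate at either 0.9 or 1.2 µM throughout, so that concentration cannot explain a difference.
4. Give both conditions a mock-conjugated, cysteine-free control, since each has its own background.
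5. Allow 30–45 minutes at 30°C for binding, then chill for 5–10 minutes.
6. Generate radicals with 5 mM fresh ascorbic acid and 0.025% H₂O₂ for 10 minutes on ice. Quench with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, then recover the RNA and extend the primer.
7. Correct for loading with invariant bands and divide by the matched control. Ratios of 2 or more are conventionally strong. Repeat those of 1.2–2, because some weak cuts vary.
8. Establish specificity by showing that domain or RNA-site mutations reduce cleavage. Resolve any disagreement between conditions this way before choosing. Never model a missing cut as proof that binding is impossible.
9. Build the model from the extract data if those cuts are consistently more distinct. Otherwise, use the purified data.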